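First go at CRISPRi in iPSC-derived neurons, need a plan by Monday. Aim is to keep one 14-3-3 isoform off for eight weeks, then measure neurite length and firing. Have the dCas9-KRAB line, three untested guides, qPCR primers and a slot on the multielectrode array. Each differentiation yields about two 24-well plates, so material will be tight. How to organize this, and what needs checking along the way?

Use the first differentiation to choose guides, then run the best two against a nontargeting guide in three independent differentiations. Allow about five months with staggered starts.

- For the pilot, deliver guides by lentivirus to young neurons, which avoids disturbing differentiation. Titrate to over 80% marker-positive cells, then test three wells per guide by qPCR at days 7 to 10, aiming for 80% knockdown.
- In each main run, give each of the three conditions four array wells, three sparse imaging wells, six RNA wells and two protein wells. That makes 45, but check how many cells your array needs first.
- Check knockdown at weeks two, four and eight, alongside dCas9, which can silence after differentiation. Include the other six isoforms, since they may compensate, and confirm protein loss with an isoform-specific antibody.
- Record for ten minutes weekly from week three, always a day after feeding. Astrocytes improve firing and attachment, and rodent ones let you use human-specific primers.
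- Measure neurites early and at week eight, using sparse fluorescent labeling because older cultures become untraceable. Count surviving neurons too, since cell loss can mimic reduced firing.

Treat each differentiation as one replicate. If neurons transduce poorly, make selected iPSC pools instead. If dCas9 fades, switch to lentiviral shRNA or antisense oligos.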